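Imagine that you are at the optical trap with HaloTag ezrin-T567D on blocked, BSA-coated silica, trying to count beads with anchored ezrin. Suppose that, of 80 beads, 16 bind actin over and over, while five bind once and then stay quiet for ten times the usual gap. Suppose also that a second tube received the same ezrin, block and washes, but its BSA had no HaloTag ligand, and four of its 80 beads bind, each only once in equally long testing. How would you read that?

It is tempting to answer twenty-one active beads. After all, the chemistry is covalent and the surface was blocked. But look at the second tube. Those beads have nothing for HaloTag to react with, and some bind anyway. One event therefore cannot certify an anchor.

Our numbers are imaginary, but such beads really can do this. It has been noticed in passing, and its frequency isn't established. Why only once? Perhaps the load strips off loosely adsorbed ezrin. Perhaps an awkwardly placed molecule or a nonspecific contact binds too seldom to be seen again. The rupture won't tell you which link gave way.

Notice what makes that tube useful: it saw the entire fusion protein. With HaloTag alone, or no fusion at all, you could never have detected adsorbed active ezrin. So make that tube every time.

Here, only beads with ligand repeat, and you waited long enough to see it. Requiring two events is reasonable, although it hasn't been shown to give truer counts. Report sixteen of eighty as active, list the five separately, and give twenty-one as the inclusive count.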